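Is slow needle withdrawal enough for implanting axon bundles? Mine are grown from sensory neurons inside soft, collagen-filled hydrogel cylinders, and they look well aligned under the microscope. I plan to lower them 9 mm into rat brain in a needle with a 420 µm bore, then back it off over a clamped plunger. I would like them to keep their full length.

No, because brain can enter that bore and compact the bundle while you are still descending. Sheathe the loaded needle in sterile, snug polymer tubing whose end has been heat-sealed, trimmed to 0.5 mm, and slit lengthwise three times. Check in gel that it survives insertion and tears easily. At depth, secure the needle, tug the sheath upward to open it, then withdraw both over your stationary plunger. This widens the track and the evidence is thin, so verify axon length in cleared, thick slabs collected immediately after implantation.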